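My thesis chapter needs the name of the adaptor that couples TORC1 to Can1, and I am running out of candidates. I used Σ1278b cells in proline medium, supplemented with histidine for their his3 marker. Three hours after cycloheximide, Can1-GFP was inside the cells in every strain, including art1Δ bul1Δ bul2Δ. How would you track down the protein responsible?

Starting on proline is the natural way to keep TORC1 quiet, but cycloheximide then bypasses all three adaptors. This effect rests on limited data, so check it by changing medium.

Complement his3 genetically and exclude histidine, lysine and arginine, which may engage Art1. Regrow your panel with only 10 mM ammonium sulfate for nitrogen, then repeat the three-hour treatment at 50 µg/mL alongside untreated controls. Can1 should now remain at the surface wherever both BUL genes are missing.

To keep proline, replace cycloheximide with ammonium and use recycling-defective ypt6Δ derivatives.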